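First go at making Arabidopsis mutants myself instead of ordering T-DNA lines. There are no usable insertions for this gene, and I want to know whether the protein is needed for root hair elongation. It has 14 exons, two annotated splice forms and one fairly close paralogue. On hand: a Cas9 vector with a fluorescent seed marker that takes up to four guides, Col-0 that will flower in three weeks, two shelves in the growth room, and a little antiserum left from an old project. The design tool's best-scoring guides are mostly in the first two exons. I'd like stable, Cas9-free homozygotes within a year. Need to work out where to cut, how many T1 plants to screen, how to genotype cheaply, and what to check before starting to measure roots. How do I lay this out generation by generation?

I'd use all four guides to delete most of the gene, with two near the start and two beyond the essential domain. Early frameshifts can be bypassed by alternative starts or splicing, whereas a deletion removes both isoforms and shows on a gel. Avoid guides matching the paralogue, and spare neighbouring genes. Clone now, and sow backup Col-0 in case the construct runs late.

Dip 10 to 15 plants, repeating a week later. Around month three, sow 50 to 100 fluorescent T1 seeds. Screen crude leaf extracts with two primers flanking the deletion and one inside, which distinguishes both alleles in one PCR. Keep six to eight independent plants with strong deletion bands, since some will be mosaics that don't transmit.

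Around month six, pick 24 to 48 nonfluorescent T2 seeds per family, favouring families segregating three fluorescent to one dark. Deletions in these plants are inherited. Sequence the junctions, confirm Cas9 loss by PCR, and keep two independent alleles plus wild-type siblings. If deletions are scarce, sequence the cut sites for frameshifts, preferably in a shared exon encoding the essential domain.

By month nine or ten you should have T3 seed, including homozygotes from any heterozygous T2 plants. Before measuring, confirm that an internal PCR fails, check for leftover transcript by RT-PCR, and sequence the paralogue's closest guide matches. Try the antiserum on wild-type roots first, as a blank mutant lane only counts if it detects the protein and its epitope is known.

Grow mutants beside wild type on vertical half-strength MS plates, using seed harvested together. At five days, measure mature hairs blind on 15 to 20 roots per genotype, across three experiments, treating each root as the replicate. Matching phenotypes in both alleles make a good case, and complementation clinches it.

Check root hair expression data for the paralogue now. If it's expressed there, dip a second construct with two guides per gene alongside, since redundancy could otherwise cost you another year.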